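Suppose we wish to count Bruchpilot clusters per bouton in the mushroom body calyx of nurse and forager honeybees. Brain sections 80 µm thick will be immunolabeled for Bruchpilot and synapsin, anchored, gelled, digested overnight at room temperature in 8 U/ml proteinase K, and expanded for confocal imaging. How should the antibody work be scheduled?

Expanded sections are generally dimmer than conventional ones, so a single staining may leave faint clusters uncounted. Although digestion might seem to leave little to bind, repeating the antibodies afterward improves the signal, on anecdotal evidence. Keep the initial staining. Between digestion and expansion, repeat two days in primary and two in secondary at 4 °C, at the original dilutions. Test one brain first, comparing once-stained, restained and no-primary gels at matched settings and depth, corrected for expansion. Adopt the second round if clusters brighten while the control stays dark, and otherwise omit it.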